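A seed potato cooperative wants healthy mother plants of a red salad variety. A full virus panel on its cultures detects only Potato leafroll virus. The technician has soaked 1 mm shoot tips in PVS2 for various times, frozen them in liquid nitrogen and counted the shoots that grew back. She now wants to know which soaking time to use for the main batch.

A tip yields a clean plant if its meristem regrows and its infected cells die, so yield is y = r × c, the regrowth fraction times the clean fraction. With stubborn viruses such as Potato virus S, infected cells probably survive near the meristem, keeping c near zero until prolonged exposure cuts r to a few percent.

Leafroll virus, however, is confined to phloem, which the meristem lacks and ordinary freezing destroys. Thus c is already substantial, and longer exposure would mainly reduce r. Use the ordinary time that gives good regrowth, and test each regenerant.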